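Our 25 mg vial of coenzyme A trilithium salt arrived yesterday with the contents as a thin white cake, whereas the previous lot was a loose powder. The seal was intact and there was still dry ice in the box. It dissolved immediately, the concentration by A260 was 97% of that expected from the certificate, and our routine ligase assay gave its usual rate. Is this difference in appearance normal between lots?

Yes, that is normal. Freeze-dried CoA can come as a thin cake, a film or a loose powder, depending on how the lot was dried and filled and how much it was shaken in transit. Moisture damage would usually leave it sticky or gummy.

Your checks also cover what matters. An A260 result of 97% is within ordinary measurement error, and the usual ligase rate shows that it works as a substrate, so go ahead and use it.

Now that it is dissolved, freeze it in single-use aliquots at −20 °C, or −80 °C for longer storage. Keep the stock mildly acidic, around pH 4 to 6, because the thiol oxidises more readily at alkaline pH.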